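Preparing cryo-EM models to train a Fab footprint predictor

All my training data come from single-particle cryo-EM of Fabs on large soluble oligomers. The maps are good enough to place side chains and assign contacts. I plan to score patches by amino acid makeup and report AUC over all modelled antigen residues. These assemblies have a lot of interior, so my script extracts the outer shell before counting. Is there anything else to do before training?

Yes, turn off the shell extraction. Whichever instrument supplied the coordinates, your AUC counts interior residues as negatives. Patch scores reject them largely because core composition differs from surface composition, which shell-only counts cannot teach. A later burial term is an incomplete substitute.

In homology-separated training folds, estimate L(a) = log[p_footprint(a)/p_rest(a)] with pseudocounts, where "rest" means every modelled antigen residue outside the footprint. Then remove the Fabs and sum L around each residue of the intact oligomer. Weight by 1 − 0.8d/k for Cα distances d up to k, trying radii of 4–28 Å.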